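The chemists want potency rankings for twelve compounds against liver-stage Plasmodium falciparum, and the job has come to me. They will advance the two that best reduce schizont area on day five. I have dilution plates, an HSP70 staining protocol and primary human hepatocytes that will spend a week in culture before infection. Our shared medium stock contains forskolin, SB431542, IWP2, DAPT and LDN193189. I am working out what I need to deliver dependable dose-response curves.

Ordinarily I would use the shared stock because it maintains differentiation, but it will probably leave my vehicle controls with sparse, small schizonts, narrowing the range for every curve. Having helpful ingredients does not make it a helpful mixture. Since the ranking depends on area, I will first test serum-free Williams' E plus B27 alone, with 0.5 µM IWP2, and with 5 µM DAPT, using one donor and sporozoite batch. I will combine additives only if the combination beats the base and the better single additive. Dosing can start once that is settled.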